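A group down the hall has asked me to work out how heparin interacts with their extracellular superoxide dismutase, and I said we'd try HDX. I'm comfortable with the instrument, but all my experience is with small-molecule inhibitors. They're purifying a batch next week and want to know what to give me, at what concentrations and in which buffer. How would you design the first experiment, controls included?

Compare the protein with and without a size-defined heparin fragment, around a decasaccharide. Unlike your inhibitors, full-length heparin can bridge tetramers and spoil digestion.

1. Ask for about 1 mg at 30 to 40 µM subunits in 20 mM HEPES, 150 mM NaCl, pH 7.4, plus spare buffer. It should be loaded with copper and zinc and free of EDTA.
2. Have them confirm that the basic C-terminal tail is intact, because it binds heparin and is readily clipped.
3. Map peptides first, quenching to pH 2.5, 2 M guanidine hydrochloride and 200 mM TCEP on ice. Search for glycopeptides if appropriate, and try nepenthesin II if pepsin misses the tail.
4. Preincubate with 100 µM fragment for 30 minutes, and check for aggregation by light scattering. Go shorter if it clusters.
5. Dilute tenfold into deuterated buffer containing 20 to 50 µM fragment, omitting it for apo. Label in triplicate at 25 °C for 10, 60, 600 and 3,600 seconds.
6. Include undeuterated and maximally deuterated samples, blanks, interleaved apo runs, and heparin added only at the quench to expose workup artifacts.

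If they need full-length heparin, titrate from about five proteins per chain, since saturation can make everything look protected. This may not hold for your tetramer, so confirm binding and pilot each ratio at 10 seconds, keeping the least heparin that gives local protection with good coverage.

Add a few seconds of labeling on ice, since the tail probably exchanges quickly. Binding through side chains may give little protection, so ask for a tail-truncated or R213G variant and compare binding on a heparin column.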